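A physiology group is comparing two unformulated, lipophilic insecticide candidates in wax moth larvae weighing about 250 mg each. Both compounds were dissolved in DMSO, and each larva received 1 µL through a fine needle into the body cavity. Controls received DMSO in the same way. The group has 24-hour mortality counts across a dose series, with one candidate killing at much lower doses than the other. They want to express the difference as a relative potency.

The needle placed both compounds inside the cuticle, and that determines how these counts should be read. When a lipophilic compound is left on an insect or a leaf in solvent alone, poor delivery can make it seem inactive. Such contact assays call for 0.01% Tween-80 in all doses and controls. Here there was no waxy surface to wet or cross, so the usual analysis applies without a surfactant rerun.

To see why, let the amount entering the body be fD, where D is the administered dose and f is the fraction that gets in. If half the larvae die when an amount M enters, the observed LD50 is M/f. In a contact assay, f is unknown and may differ greatly between compounds. With a clean injection, f is close to one for both, and the ratio of LD50 values estimates the ratio of their M values.

1. Calculate each dose in µg as concentration in mg/mL times volume in µL, then divide by body mass. Thus 1 µL of 0.5 mg/mL in a 0.25 g larva gives 2 µg/g.
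2. Confirm that fewer than 10% of the DMSO controls died, which checks both needle injury and solvent tolerance.
3. Allow for background deaths. If a proportion C dies anyway and the compound kills a proportion P of the remainder, total mortality is T = C + P(1 − C). Hence P = (T − C)/(1 − C).
4. Fit mortality against log dose for each compound, checking that the doses bracket half mortality.
5. If the curves are reasonably parallel, divide the weaker compound's LD50 by the stronger one's and give a confidence interval.

Report this as relative potency by injection in DMSO. How the two candidates perform by contact is a separate question.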